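This guidance is for profiling a radiolabeled drug's circulating metabolites by accelerator mass spectrometry (AMS). An unstable hydroxylated metabolite can be entirely missing from the radioprofile yet detectable by LC-MS in fresh plasma, leaving the metabolite list too short. This can happen at about 90% radioactivity recovery. Recovery tracks only the label, and a missing tenth is enough to hide a whole metabolite.

The metabolite is probably lost during the lengthy workup, although the responsible step is unknown. Alternatively, it may survive at a level that direct LC-MS detects but AMS-guided fraction selection misses.

If it is lost, one possibility is conversion into another expected metabolite, which would then be overestimated. N-hydroxymethyl compounds, for example, can shed formaldehyde to give the N-desmethyl product. It could instead remain in the unrecovered material without converting, so do not adjust the product's abundance on suspicion alone.

Reserve untouched frozen aliquots before pooling. Compare the radioprofile with the metabolites seen in vitro and in earlier studies, and follow up any expected one that is absent.

To check the workup, split plasma containing the metabolite, either fresh or spiked with a microsomal incubate, between one cold protein precipitation without evaporation and the full procedure. Measure the metabolite and its suspected product relative to parent, in replicate on the same LC-MS. Less metabolite after the full procedure than after the short one shows workup loss, and a matching rise in the product points to conversion.

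The first remedy to try is LC-MS of freshly thawed study aliquots, using the short preparation if it preserves the metabolite. Report a metabolite found only this way as circulating but unquantified. Measuring its amount requires a calibrated assay with stability controls.

The problem can arise with a hydroxylated metabolite of ribociclib in pooled human plasma that is extracted with acetonitrile-based solvent, evaporated and reconstituted. It does not erase every hydroxylated metabolite: the same drug's N-hydroxylated metabolite remains prominent after that workup, as does the missing metabolite's glucuronide. For other drugs or gentler workups, reserve aliquots anyway, since that is cheap, and run the check before redesigning the preparation or developing an assay.

When a metabolite demonstrably survives storage and workup and is not hidden under another peak, its absence does support a level below the detection limit. Otherwise, report it as "not detected in processed extracts" and examine fresh plasma before finalizing the metabolite list.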